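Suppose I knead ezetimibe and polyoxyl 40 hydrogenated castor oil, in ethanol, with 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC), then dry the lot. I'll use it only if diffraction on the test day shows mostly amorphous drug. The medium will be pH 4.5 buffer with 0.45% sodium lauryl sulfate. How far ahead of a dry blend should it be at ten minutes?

Recrystallisation in storage is the familiar worry, and your same-day scan deals with it. However, drying "the lot" processes the bulking agent along with the active ingredient. Release depends on the whole granule, whose structure can change as liquid leaves it, so a readily soluble substance may still emerge slowly.

With MCC as the bulking agent, your ezetimibe could actually finish behind the blend, possibly because the cellulose forms a matrix. You would have approved a slow batch on the strength of a good scan.

Low crystallinity doesn't ensure quick release, and nor does high solubility. Drying with MCC helps some formulations and hinders others, with conflicting results between labs, so measure your own ranking. Make a third preparation by kneading the solution into croscarmellose only, drying for a day at 40 °C, and adding the ten parts MCC after sieving. It may release about twice as much by ten minutes as your planned batch. Use 0.3–0.85 mm granules for both, and run them alongside the dry blend.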